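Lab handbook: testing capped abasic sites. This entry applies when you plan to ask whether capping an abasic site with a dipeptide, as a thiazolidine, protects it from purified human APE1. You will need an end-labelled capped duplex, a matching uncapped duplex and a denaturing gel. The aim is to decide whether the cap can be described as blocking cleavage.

1. Compare 10 mM MgCl2 at pH 7.5 with 0.1 mM MgCl2 at pH 6.8. High magnesium is chiefly what makes this cleavable adduct look protected.
2. Titrate APE1 to saturation at low magnesium, then sample over 5–40 minutes at 30°C, because further enzyme adds nothing.
3. Use a 3′ label. A peptide-bearing fragment running behind the uncapped product confirms incision of capped DNA.
4. Report protection in these buffers only if the capped strand withstands excess enzyme and long incubation in both while the uncapped control is cut.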